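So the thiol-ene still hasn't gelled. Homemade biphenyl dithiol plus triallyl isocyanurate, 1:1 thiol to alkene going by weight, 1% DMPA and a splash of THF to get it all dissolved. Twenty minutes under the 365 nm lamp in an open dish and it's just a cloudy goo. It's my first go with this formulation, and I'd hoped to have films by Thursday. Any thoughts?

The likeliest problem is the dithiol itself, if its SH groups sit directly on the rings. Aromatic thiyl radicals add reversibly and sluggishly to allyl groups. Check the ratio too: you need three moles of dithiol per two of triallyl isocyanurate, or about 1.31 g per gram for unsubstituted biphenyldithiol. Equal weights leave you short of thiol.

The cloudiness suggests dithiol crystallising as the THF evaporates, or disulfide in your homemade material. Check the SH integral by NMR, since this system needs about 70% conversion to gel and tolerates little dead material.

Next, warm the corrected mixture until clear, using minimal inhibitor-free THF if necessary, and cure it warm between glass slides with a roughly 0.1 mm spacer. A release film helps with peeling. Alongside it, run the commercial tetrathiol PETMP at 1.47 g per gram of triallyl isocyanurate with 1% DMPA. That should set within a few minutes. If it doesn't, suspect the lamp or initiator.

If only yours fails, try 1 to 2% TPO or BAPO, ideally at 405 nm, where the dithiol absorbs less. For Thursday, your best fallback is the PETMP mixture with your dithiol supplying 10 to 20% of the thiol groups.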